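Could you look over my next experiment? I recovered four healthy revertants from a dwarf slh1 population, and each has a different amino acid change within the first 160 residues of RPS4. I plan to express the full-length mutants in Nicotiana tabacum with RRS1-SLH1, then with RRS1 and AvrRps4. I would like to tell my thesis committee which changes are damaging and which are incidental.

Keep those tests, but also put each change into RPS4(1–250)-GFP and express it by itself. The overexpressed pair can mask a TIR defect under both of your triggers. Compare the fragments with wild-type fragment and GFP on one leaf at about three days, and blot both formats before collapse. Given normal accumulation, consistently weaker death in either assay counts as damage. Treat a change as possibly incidental only if it passes both. Fragment-only failures are not well validated in Arabidopsis, so follow them up with complementation crosses.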